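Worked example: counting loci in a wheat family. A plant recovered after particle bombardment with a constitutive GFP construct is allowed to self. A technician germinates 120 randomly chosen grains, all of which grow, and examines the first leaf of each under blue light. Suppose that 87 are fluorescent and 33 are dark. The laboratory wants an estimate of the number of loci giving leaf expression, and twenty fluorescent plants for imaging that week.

When fluorescence is scored in endosperm, it can overstate how many seedlings will express, and agreement must be checked for each event. Here the leaves themselves were scored, so the counts can be used directly. A 3:1 ratio predicts 90 and 30, giving chi-square = 9/90 + 9/30 = 0.40, well below 3.84. Both 1:1 and 15:1 are rejected. The family is consistent with one expressing locus, which may contain several copies. Any twenty healthy plants among the 87 can be taken for imaging.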